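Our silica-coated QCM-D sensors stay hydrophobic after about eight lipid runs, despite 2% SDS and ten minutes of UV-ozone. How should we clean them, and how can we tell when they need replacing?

My best bet is residual lipid that your cleaning no longer removes, possibly because the UV lamp has weakened. Test the lamp by giving a glass coverslip the same ten minutes. If water doesn't spread flat afterwards, suspect the lamp. If sensors wet well until mounted, look for contaminated O-rings or tubing, or silicone from syringes.

Soak the sensors in 2% SDS for 30 minutes at about 40 °C, rinse thoroughly with ultrapure water, then rinse with ethanol and dry with nitrogen. Follow with 20 minutes of UV-ozone, about 5 mm from the lamp. Use them promptly, since clean silica collects airborne organics within hours. If that fails, try two minutes of oxygen plasma. Avoid strong alkali, which etches silica.

In future, flush with water, SDS and water again straight after each run, before anything dries. The first rinse matters because potassium and calcium precipitate the detergent.

A recovered sensor should have a water contact angle below about 10°. The decisive test is bilayer formation: small POPC vesicles at 0.1 mg/mL in buffer with 150 mM NaCl should finish near −25 Hz, with ΔD below 0.5 × 10⁻⁶. Replace any sensor that fails twice while a new one passes, or that shows scratches, peeling or persistently unstable overtones.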